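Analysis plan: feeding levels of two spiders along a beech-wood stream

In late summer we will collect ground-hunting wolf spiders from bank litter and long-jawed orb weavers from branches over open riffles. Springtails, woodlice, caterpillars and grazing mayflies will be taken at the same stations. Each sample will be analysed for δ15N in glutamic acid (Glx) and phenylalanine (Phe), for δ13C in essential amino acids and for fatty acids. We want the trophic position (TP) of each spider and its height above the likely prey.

**Main calculation.** Both spiders will be placed with an equation that treats their own feeding step separately:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

Beside streams, both groups appear to increase Glx−Phe by well under the conventional 7.6‰. Dividing the whole difference by the conventional figure would therefore probably understate their positions, and could put them level with animals they eat. The exact increment is uncertain, but the working value of 1.89‰ raises each estimate by about 0.75. The equation assumes that the chain contains one spider step.

**Diet source.** For every spider and prey group, we will derive f, the proportion of protein supplied by algae as opposed to C3 plants, from essential amino acid δ13C and fatty acids together. We will first verify that the mayflies in this wooded stream depend on algae. An error of 0.1 in f would displace TP by roughly 0.15.

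**Baseline.** The producer difference will be β_mix = 3.4 × f − 8.4 × (1 − f). No prey group will serve as a fixed TP 2 reference. On stream banks, common detritivores and some apparent herbivores come out at about 2.5 to 3, and fixing them at 2 would drag the spiders down too.

**Prey.** Mayflies and the other prey will be placed with TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64.

**Uncertainty.** Intervals will incorporate analytical error, error in f and variation in all four constants. We will assign standard deviations of 1.39‰ to the spider increment, 0.6‰ to the ordinary increment, 0.9‰ to algal β and 1.6‰ to plant β.

**Reporting.** Streamside spiders in litter-based chains score about a level above those in algal chains under either equation, so we expect the wolf spiders to rank higher if their protein comes mainly from litter. We will tabulate f, TP and its interval for every group, and calculate all spider-to-prey distances from the positions that include the 1.89‰ term.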